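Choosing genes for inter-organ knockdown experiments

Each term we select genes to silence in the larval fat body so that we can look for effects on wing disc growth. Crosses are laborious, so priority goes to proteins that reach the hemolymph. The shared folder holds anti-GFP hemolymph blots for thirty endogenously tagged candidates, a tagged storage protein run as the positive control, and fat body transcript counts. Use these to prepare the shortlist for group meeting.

The only positive control in this folder is an extremely abundant protein, so nothing shows how often the blots miss a scarce or cleaved signal. Shortlisting by bands alone could discard half or more of the real circulating factors. Evidence on that proportion is limited, so establish it locally.

1. Obtain five or more lines with comparable tags on proven circulating proteins. Match the candidates' spread of abundance, size and processing, because an easy panel exaggerates sensitivity.
2. Blot and score them exactly as you do the candidates. Include untagged and intracellular GFP larvae to identify background and leakage.
3. Calculate s as the detected share of all panel lines. Failures stay in because 1 − s estimates the miss rate. If s is zero, fix the assay.
4. Compare the candidate total with 30 × s, the expectation if all circulate. Blanks justify lower priority mainly when a well-matched panel is almost fully detected.
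5. Shortlist confirmed proteins, and retest promising blanks after enrichment. Do not eliminate a blank for having high transcript counts, because these do not guarantee a visible band.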